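To a microbiologist delivering an editing plasmid by bacterial mating, it seems obvious that more donors will give more edited recipients. Standard vectors, however, lack the gene that tells donors a cell has already mated. With donors in excess, recipients are engaged again and again and can die, so the edited population shrinks.

Tissue engineers face a similar reversal when they feed vessel networks with medium conditioned by tumour cells. A modest share produces tumour-like vessels that still carry fluid. A large share makes flow unreliable, probably because overstimulated vessels never stabilise.

The mechanisms differ, but both responses rise and then fall. On such a curve, a poor result does not reveal whether the treatment was too weak or too strong.

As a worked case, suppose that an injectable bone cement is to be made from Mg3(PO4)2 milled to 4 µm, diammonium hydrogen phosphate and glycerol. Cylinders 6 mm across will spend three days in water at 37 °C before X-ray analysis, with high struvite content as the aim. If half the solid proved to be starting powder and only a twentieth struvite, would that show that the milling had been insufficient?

Fineness corresponds to donor number or medium share, and struvite to the edited cells or working vessels. A single setting cannot locate the peak, and reading the leftover powder as a call for more milling would send the investigator the wrong way.

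In these water-free pastes, 4 µm is already too fine. Coarse powder converts about the same share of its magnesium, roughly a third, but gives around ten times as much struvite. Fine powder forms dittmarite instead, which binds one water where struvite binds six. Narrow pores and a rapidly set skin probably limit water entry, even in small cylinders.

The cement should be remade with 13 µm powder at the same salt content and powder-to-liquid ratio, and struvite, dittmarite, newberyite and residual powder quantified at three and seven days. If it injects poorly, about a quarter of the Mg3(PO4)2 can be replaced with the fine grade, using no more than acceptable handling requires.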